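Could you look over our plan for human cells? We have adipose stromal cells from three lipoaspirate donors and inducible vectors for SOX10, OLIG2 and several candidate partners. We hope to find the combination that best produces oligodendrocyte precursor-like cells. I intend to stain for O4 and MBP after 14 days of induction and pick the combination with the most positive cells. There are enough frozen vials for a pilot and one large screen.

Spend the pilot on choosing your marker and endpoint. In rat adipose stromal cells, Sox10 alone causes proliferation and O4 expression without full conversion. Untreated cells already have detectable MBP, MOG, CNPase and O1. Both your stains could therefore favor a poor combination. Myelin-associated glycoprotein (MAG) discriminates better, being initially absent and appearing unusually early, but converted cells still take three to four weeks to emerge.

That knowledge comes from one laboratory's rat work, so establish it afresh in human cells.

1. For each donor, run vector-only and SOX10-only controls beside your fullest combinations. Keep induction on in serum-free medium containing EGF, bFGF and PDGF-AA.
2. Fix plates at about four and six weeks, using 4% paraformaldehyde for ten minutes. Reserve later plates in case human cells are slower.
3. Stain for MAG and nuclei, permeabilizing as the antibody requires. Test O4 in unpermeabilized sister wells, and test MBP too. Drop any ranking marker that is widespread in either control, even if it is MAG.
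4. If MAG passes, set its cutoff from vector-only wells. Scan whole wells and count only positive cells with small somata and branched processes. Choose an endpoint at which these are clearly present.
5. In the large screen, calculate 100 × converted cells / intact nuclei and compare each combination with the same donor's SOX10-only wells. Record colonies and the SOX10-positive fraction as well, because a percentage mixes conversion with selective growth.
6. Check the winners for endogenous OLIG2 with untranslated-region primers, for the human counterparts of connexins 29 and 47, and for ensheathment of several axons in neuronal coculture. Look for myelin protein zero and periaxin, since MAG also marks Schwann cells. Withdraw induction for two weeks to see whether the phenotype lasts.

Even a hit that passes these checks has not yet been shown to make compact myelin.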